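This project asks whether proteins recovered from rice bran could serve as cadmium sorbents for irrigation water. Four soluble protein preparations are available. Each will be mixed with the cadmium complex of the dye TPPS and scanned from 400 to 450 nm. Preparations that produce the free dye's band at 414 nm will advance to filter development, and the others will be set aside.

Include 0.1% SDS in every sample and blank. Otherwise, bran proteins may bind the liberated dye and red-shift it toward the 432 nm cadmium band, causing us to reject a useful sorbent.

Reactions will contain about 0.05 mg/mL protein, 2 µM TPPS and 6 µM cadmium sulfate in 50 mM HEPES–NaOH, pH 8.0. For each preparation, we will first verify that SDS holds metal-free TPPS at 414 nm. A rise at 414 nm with a fall at 432 nm, relative to the protein-free blank, will count as a provisional hit. Detergent-free negatives will be recorded as inconclusive.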